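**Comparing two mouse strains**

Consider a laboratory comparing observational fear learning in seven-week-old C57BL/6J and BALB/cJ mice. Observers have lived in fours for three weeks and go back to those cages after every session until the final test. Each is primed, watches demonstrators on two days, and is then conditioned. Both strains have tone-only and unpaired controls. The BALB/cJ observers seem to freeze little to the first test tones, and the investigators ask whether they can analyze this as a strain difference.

Housing complicates such comparisons when observers have lived alone before or between sessions. In C57BL/6J mice, isolation starting a day before observation can weaken later acquisition, although the evidence is limited. Here, observers stayed with familiar cagemates during both periods. Isolation cannot explain the pattern, and the ordinary strain comparison is appropriate.

1. Confirm that both strains followed the same schedule. Standard priming consists of five minutes in the chamber with one unsignaled shock of 0.5 mA for two seconds. Each observation presents two demonstrators receiving ten pairings, 120 seconds apart, with waiting mice outside the room. A hold of about 15 minutes precedes the five test tones and five pairings.
2. Score immobility with the observation condition concealed. Use the entire 30-second tone on trials 1–5 and the 28 seconds preceding the shock on trials 6–10. If scoring is automated, verify that it detects white and black coats equally well.
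3. Convert each score to a percentage by dividing immobile time by scored time and multiplying by 100.
4. Average trials 1–6 for each mouse to measure socially acquired fear. Trial 6 belongs here because its shock comes after scoring. Treat trials 7–10 separately as direct acquisition.
5. Within each strain, compare observers of pairings with tone-only controls. Use the unpaired controls to judge how much of any increase is nonassociative, and inspect the late trials for a ceiling.
6. Test the interaction between strain and observation condition, accounting for shared cages. This distinguishes a different response to watching from a different baseline tendency to freeze.

If the interaction supports a smaller effect in BALB/cJ mice, report a strain difference in socially acquired freezing under these conditions. Weak freezing after observation is consistent with what is known of that strain. The housing needs only its usual description in the methods, and it gives no reason to repeat the experiment.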